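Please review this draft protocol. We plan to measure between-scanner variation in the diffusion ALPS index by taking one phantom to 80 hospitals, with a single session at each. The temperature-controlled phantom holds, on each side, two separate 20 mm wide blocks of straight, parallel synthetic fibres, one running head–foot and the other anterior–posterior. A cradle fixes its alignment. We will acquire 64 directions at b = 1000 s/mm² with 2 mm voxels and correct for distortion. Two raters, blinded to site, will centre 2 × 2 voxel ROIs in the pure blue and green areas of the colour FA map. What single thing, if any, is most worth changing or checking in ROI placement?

The main placement worry with ALPS in people is that an ROI chosen by colour may contain crossing or fanning fibres, or straddle the projection and association tracts. Those change the transverse diffusivities that make up the index. Your phantom has separate blocks of straight, parallel fibres, so pure blue or green does identify the intended single orientation, and there is no hidden second population to avoid.

Partial volume is the next possibility. Your ROI is 4 mm across in a block 20 mm wide, leaving about 8 mm, or four voxels, on each side when centred. A placement error of one voxel still leaves it well inside. Distortion correction further protects that margin, and edge ringing should be modest at that distance.

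Choosing by colour could also conceal a rotation of the fibres relative to the scanner axes, since a slightly tilted bundle still looks nearly pure. However, the cradle fixes alignment, and the contribution of axial diffusion to a transverse measurement grows with the squared sine of the tilt, so small residual angles have little effect. Moving the ROI within a parallel bundle would not correct a tilt anyway.

Four voxels will give a noisier mean than a larger ROI, but 64 directions at this b-value should constrain the tensor well, and the index combines several measurements. With one session per hospital, some measurement noise will be included in the between-scanner spread, which is a limit of the visit design more than of placement. Your two blinded raters will show how much placement itself contributes, and temperature control removes a major source of drift in diffusivity.

I see little risk that ROI placement will materially distort the comparison, and I would go ahead with it as written.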